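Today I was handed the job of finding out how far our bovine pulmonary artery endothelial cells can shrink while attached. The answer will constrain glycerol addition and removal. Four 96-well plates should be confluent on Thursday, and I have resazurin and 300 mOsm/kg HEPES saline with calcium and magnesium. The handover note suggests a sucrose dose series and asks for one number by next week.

I can see the appeal of avoiding ionic injury, but that presumes sugar does no harm of its own. Sucrose can actually hurt endothelial monolayers more than nominally matched NaCl. With one curve I would never notice. Not every lab finds this, so I need to see which way ours go.

I'll split every plate between the two solutes, from 500 up to 4000 mOsm/kg, and reserve isotonic wells for identical washing. To reach 1500, I need about 38 g extra NaCl or 375 g sucrose per kilogram of water. I must book the osmometer, or I could mistake sucrose's nonideality for extra injury.

On Thursday I'll take baselines, expose for 15 minutes and wash back to isotonic. Friday's reading over Thursday's, scaled to the controls, gives yield. Should the solutes disagree, I'll remeasure the solutions and look for lifted cells.

My number has to sit where both curves are still high. If that were 1500, I would report 300/1500, or 20% of isotonic osmotically active volume, as provisional until the full glycerol procedure confirms it.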